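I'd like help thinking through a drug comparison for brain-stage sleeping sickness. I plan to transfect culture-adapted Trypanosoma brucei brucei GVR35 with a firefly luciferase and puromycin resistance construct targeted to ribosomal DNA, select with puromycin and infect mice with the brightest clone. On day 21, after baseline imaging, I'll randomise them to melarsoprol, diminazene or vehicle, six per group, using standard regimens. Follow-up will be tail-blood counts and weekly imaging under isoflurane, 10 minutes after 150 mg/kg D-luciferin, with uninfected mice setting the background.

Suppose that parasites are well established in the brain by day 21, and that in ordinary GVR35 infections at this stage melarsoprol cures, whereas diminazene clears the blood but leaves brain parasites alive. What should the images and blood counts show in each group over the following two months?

Let's start with what makes the light. Firefly luciferase needs luciferin, oxygen and ATP, so we are seeing living parasites that the substrate can reach. Killed parasites go dark quickly. Before treatment, the head signal includes blood, skin and meninges as well as brain, so it becomes most informative once the blood has cleared.

Could we miss survivors? Luciferin enters the brain only modestly, and skull and tissue absorb light, so a small population can fall below background. But enough substrate enters at this dose to image established brain infections, and survivors multiply. Over two months, this should delay detection rather than conceal treatment failure. If no parasites remained, we would see background week after week.

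Could our clone behave differently from ordinary GVR35? Culture can reduce virulence, but we are given that brain infection is established. The puromycin resistance enzyme acetylates puromycin and offers no evident protection against either drug. Expression from ribosomal DNA is also usually stable without selection, and blood counts would expose a relapse that had gone dark.

So we expect the groups to separate. Vehicle mice should keep a strong, widespread and generally rising signal with fluctuating parasitaemia, and will probably reach humane endpoints within roughly two to four weeks of randomisation. With melarsoprol, blood counts should become negative within days, and light should fall to background within a week or two and stay there. With diminazene, the blood should also clear and the body signal collapse, but a weaker head signal should persist, or briefly disappear and return. It should then grow and spread, generally before parasites reappear in tail blood over the following weeks, although some mice may still be blood-negative at the end. That head signal with negative blood is our key distinction, and terminal qPCR on perfused brains can support cure in mice that stay dark.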